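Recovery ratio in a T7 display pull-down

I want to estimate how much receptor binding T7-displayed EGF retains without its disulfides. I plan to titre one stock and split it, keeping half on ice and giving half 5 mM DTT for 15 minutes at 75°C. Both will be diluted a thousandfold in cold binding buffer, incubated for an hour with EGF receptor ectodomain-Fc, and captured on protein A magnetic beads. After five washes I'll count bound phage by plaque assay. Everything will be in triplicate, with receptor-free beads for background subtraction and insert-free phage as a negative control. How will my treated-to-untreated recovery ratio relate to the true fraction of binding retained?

Your plaque assay counts particles that were both captured and still able to infect. The ratio therefore reflects binding only if the treatment leaves infectivity intact, and you titre the stock only before splitting it. T7 is not especially heat tolerant: at around 60 to 65°C it loses infectivity quickly as the particle is damaged and releases its DNA. Fifteen minutes at 75°C should cost you several orders of magnitude, as a rough estimate, whereas even a twofold loss would distort your answer.

Imagine that removing the disulfides had no effect on binding at all. You would still recover almost no plaques from the treated half, exactly as if binding had been abolished. Receptor-free beads and insert-free phage would not correct this, because they measure nonspecific sticking and are expected to give low counts anyway.

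DTT carryover is much less worrying. After dilution it is 5 µM, which is unlikely to harm the receptor or Fc appreciably in the cold. Some EGF could reoxidise once diluted and inflate the apparent retained binding, but that could not offset the loss of viable phage.

Your ratio will be roughly the true fraction retained multiplied by the fraction of phage surviving, so it will probably be near zero or undetectable whatever reduced EGF can do. Titre both halves after treatment and express each recovery against its own viable input, although at 75°C there will probably be too few survivors for that alone to rescue the experiment. Reduce at room temperature or 37°C instead, include a matched sample without DTT, and block the thiols with iodoacetamide, checking both reduction and infectivity. Alternatively, display an EGF with its cysteines replaced by serines, which avoids the treatment altogether.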